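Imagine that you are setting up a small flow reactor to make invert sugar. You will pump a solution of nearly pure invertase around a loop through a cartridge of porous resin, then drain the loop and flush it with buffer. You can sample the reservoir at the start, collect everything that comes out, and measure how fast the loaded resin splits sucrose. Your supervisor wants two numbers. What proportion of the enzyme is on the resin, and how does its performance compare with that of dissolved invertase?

A quick answer could put too much enzyme on the resin and then blame that enzyme for working badly. If you subtract final activity from initial activity and call the difference bound, you assume that each milligram still dissolved is as active as before.

That assumption fails for cation-tagged glycosyltransferases shaken fast with carboxylated cellulose at high loading. There, the subtraction gives about twice the yield and half the effectiveness that you get by following protein. It isn't established whether invertase in a pumped cartridge behaves that way, so let us see how you would find out.

First, measure total protein and total activity in the starting reservoir, and call them P₀ and A₀. Do the same for the drained liquid plus the flush, giving P₁ and A₁. Your protein blank is buffer circulated through resin. Watch for precipitate, because the arithmetic would treat it as bound.

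Second, assay the rinsed resin under the same conditions as the liquids. Its total activity is A_obs.

Third, compare the specific activities, a₀ = A₀/P₀ and a₁ = A₁/P₁. This is the step that matters most. Run enzyme around an empty loop as well, but remember that an empty loop cannot expose a loss that needs resin.

Fourth, work out protein yield, (P₀ − P₁)/P₀, and effectiveness, A_obs/[(P₀ − P₁) × a₀]. You are comparing the bound protein with the same mass of fresh enzyme.

Fifth, work out apparent activity yield, (A₀ − A₁)/A₀.

Would a gap prove that dissolved enzyme was damaged? It would not. That is one possibility, but the resin might instead pick active molecules out of a partly inactive stock, and then your effectiveness would exaggerate how much activity they keep.

You can report without knowing which. If specific activity is steady, hand over either yield. If it has dropped, hand over both, call the activity yield apparent, and say that your effectiveness rests on bound protein.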